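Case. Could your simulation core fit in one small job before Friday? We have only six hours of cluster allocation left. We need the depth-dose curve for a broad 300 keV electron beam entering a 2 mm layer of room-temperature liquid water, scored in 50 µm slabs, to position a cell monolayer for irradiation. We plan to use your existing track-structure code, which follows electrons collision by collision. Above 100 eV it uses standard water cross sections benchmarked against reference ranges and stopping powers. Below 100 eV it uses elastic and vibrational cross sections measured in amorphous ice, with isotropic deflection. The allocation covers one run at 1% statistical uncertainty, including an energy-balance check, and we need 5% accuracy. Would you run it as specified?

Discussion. The most questionable input is the use of amorphous ice data for liquid water below 100 eV. Those cross sections could be appreciably wrong, so the test is how far such an error could move deposited energy. Electrons at these energies travel nanometres to tens of nanometres before stopping, whereas each slab is 50,000 nanometres thick. Even a tenfold error in their travel would leave almost all their energy in the same slab, with crossings in either direction largely cancelling. Isotropic deflection is harmless for the same reason. These choices would matter for DNA-scale damage or radical chemistry, but neither is requested.

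The shape of the curve is instead set by energy loss and scattering at much higher energies, where the code uses standard cross sections benchmarked against ranges and stopping powers. Those benchmarks do not by themselves prove the angular scattering correct, but standard treatments are well established here, and nothing stated suggests a fault.

Geometry could matter if the layer truncated the tracks or the slabs blurred the peak. From general reference knowledge, a 300 keV electron has a total path length of about 0.84 mm in water. The 2 mm layer therefore contains the whole electron curve, with roughly fifteen slabs across it, enough to locate the broad maximum. Bremsstrahlung carries away well under 1% of the energy, too little to threaten the target.

Cost is the remaining concern, since following every collision is slow and there is no allocation for a second attempt. However, the run is already budgeted at 1% statistical uncertainty with an energy-balance check. Changing codes or cutoffs would introduce opportunities for error without improving the answer at this scale. Relative noise will be larger in the far tail, where little dose remains, but that should not affect placement near the maximum.

It is very likely that the calculation will meet the 5% requirement for the beam described. The job should be run as specified.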